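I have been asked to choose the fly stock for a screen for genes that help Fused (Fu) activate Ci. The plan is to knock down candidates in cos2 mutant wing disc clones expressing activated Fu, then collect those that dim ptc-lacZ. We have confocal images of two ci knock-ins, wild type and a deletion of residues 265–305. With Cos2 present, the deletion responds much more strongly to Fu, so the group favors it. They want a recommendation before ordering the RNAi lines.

Picking the brighter allele could leave us screening for loss of a stimulation that was never there. The deletion removes the Fu sites S286/T294. It keeps S218, S1230 and S1382, but Cos2 probably helps Fu work through such an incomplete set. Without Cos2, I should expect Fu to leave this variant unchanged or lower it, perhaps by a third or more, however hyperactive it is otherwise. A knockdown that weakened Fu could then brighten the clones, and we would discard it.

Wild-type Ci should roughly double with Fu in cos2 clones, so that is my recommendation.

The evidence for the reversal is narrow and comes from membrane-tethered Fu, so I will pilot both stocks. Each knock-in will be the only Ci source, at equal dose, in smo cos2 clones with and without Fu. I will divide clone intensity by the anterior-posterior border intensity of wild-type discs stained alongside, subtract the value without Fu, and test two-sided. Full-length Ci staining will track abundance, and anterior Engrailed will help reveal activation beyond reporter saturation.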